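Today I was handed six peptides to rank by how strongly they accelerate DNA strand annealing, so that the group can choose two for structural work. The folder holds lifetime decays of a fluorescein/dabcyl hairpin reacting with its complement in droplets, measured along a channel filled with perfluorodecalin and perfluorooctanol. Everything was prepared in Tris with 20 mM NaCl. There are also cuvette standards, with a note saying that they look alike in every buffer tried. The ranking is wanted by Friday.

My ranking will depend on rates, and those depend on the standards describing what the DNA emits inside a droplet. At 20 mM NaCl in this oil, I cannot assume that they do. Low salt can distort the hairpin's droplet decay while leaving cuvette measurements untouched, so the note does not reassure me. I could end up crediting a peptide for an interface effect. I also cannot correct the files by guessing its size or direction.

I will ask for fresh runs with 150 mM NaCl in every aqueous line. First I need hairpin and duplex controls, with and without each peptide, that match between cuvette and droplets and stay steady along the channel. That concentration has only one system behind it, so I will go higher if they disagree. I must also check that the peptides still bind. If they need low salt, I will try a better-passivating surfactant and revalidate.

Then I can fix the normalised standards, fit F = (1−α)F_start + αF_product with instrument-response convolution, and rank the peptides by how quickly the product fraction α rises.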